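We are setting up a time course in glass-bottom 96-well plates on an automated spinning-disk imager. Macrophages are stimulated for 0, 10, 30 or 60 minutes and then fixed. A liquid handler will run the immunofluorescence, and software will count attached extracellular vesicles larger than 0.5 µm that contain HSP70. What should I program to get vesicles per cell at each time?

Set permeabilization to 8 minutes at room temperature in 0.0015% SDS and 0.0006% Triton X-100 in PBS. Follow with a single slow wash down the well wall, disable shaking, and load only detergent-free buffers thereafter. Default staining programs are too harsh, since fixed cells can shed these vesicles at only 0.01% SDS with 0.004% Triton. Even gentle processing can cost about half, so your curve will underestimate the original numbers. Retention with your robot is unknown, so compare transmitted-light counts before and after staining in a few wells.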